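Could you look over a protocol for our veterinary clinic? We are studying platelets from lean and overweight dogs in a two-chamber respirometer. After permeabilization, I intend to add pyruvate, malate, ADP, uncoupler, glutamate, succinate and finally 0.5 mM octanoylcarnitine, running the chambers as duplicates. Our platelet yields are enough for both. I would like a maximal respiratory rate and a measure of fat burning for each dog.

I would give the two chambers different jobs. In human platelets, that dose of octanoylcarnitine can depress uncoupled respiration on NADH-linked fuels. If dogs respond similarly, your final rate would be too low. The human evidence is slim, and the effect has not appeared in every preparation, so canine platelets need their own check.

Use the first chamber for maximal rate and leave octanoylcarnitine out. Titrate the uncoupler again once glutamate and succinate are in, read the plateau, and deduct the rate left after antimycin A.

Keep the second chamber coupled for fat oxidation. Record a baseline with ADP and 0.1 mM malate, add octanoylcarnitine and then cytochrome c, and report the rise above baseline.

Before enrolling dogs, run your original order on a few spare samples, injecting octanoylcarnitine on one side and vehicle on the other. Subtract antimycin-resistant flux from the readings just before and after injection, then compute 1 − (after/before). A loss beyond that with vehicle points to inhibition. It would not, by itself, mean that a dog oxidizes fat poorly.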